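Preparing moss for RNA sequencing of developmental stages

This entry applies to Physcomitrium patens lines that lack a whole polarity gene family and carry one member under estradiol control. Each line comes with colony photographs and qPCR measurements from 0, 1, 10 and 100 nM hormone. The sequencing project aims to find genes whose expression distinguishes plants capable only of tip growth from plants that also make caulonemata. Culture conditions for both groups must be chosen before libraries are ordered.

1. Recalibrate before choosing conditions, using 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM β-estradiol, plus 1 µM. Both desired states may lie below 1 nM and only twofold apart, so the existing doses could yield libraries of the same state.

2. Compare the two highest plates. If 1 µM adds expression or rescue, titrate from 1 nM to 1 µM, because some XVE/LexA lines need much more inducer.

3. Score tip growth and caulonemata after five days, then refine each boundary in twofold steps. The starting doses derive from one construct and may not transfer.

4. Choose the two sequencing doses by phenotype. Transgene RNA may be too scarce for qPCR to tell them apart.

5. Divide transgene abundance by the summed wild-type abundance of the family. A plateau may fall short of normal, while a large excess can also block caulonemata and put a culture in the wrong group.

6. Confirm the phenotype in each harvested batch, since liquid culture can shift thresholds. Include wild type at both doses to control for the hormone itself.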